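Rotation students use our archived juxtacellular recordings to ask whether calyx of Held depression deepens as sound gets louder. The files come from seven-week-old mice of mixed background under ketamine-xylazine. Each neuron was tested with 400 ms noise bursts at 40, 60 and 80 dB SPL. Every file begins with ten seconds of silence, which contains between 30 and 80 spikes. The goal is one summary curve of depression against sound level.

1. **Convert the opening spike count to a rate.** Neurons that fire rapidly without sound, as is common in 129S2 × C57BL/6J hybrids, probably begin with depressed synapses and can flatten a group curve. That calls for separating cells at about 20 Hz. Here the rates are 3–8 Hz, so every cell is quiet and ordinary pooling is appropriate.

2. **Take the steepest rise of each extracellular EPSP.** The action potential overlaps the peak, making amplitude a poor measure.

3. **Average those slopes across the last 50 ms of noise and divide by the pre-sound average.** Combine repeated sweeps, because slowly firing cells supply few baseline events in each.

4. **Plot the mean ratio at each level using all technically sound recordings.** Treat level as a repeated measure within cells, nested within mice, since those observations are related.

5. **Show evoked firing rates beside the curve and read it directly.** Depression may level off where firing saturates. A ratio near one in these cells means that the stimulus caused little weakening.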